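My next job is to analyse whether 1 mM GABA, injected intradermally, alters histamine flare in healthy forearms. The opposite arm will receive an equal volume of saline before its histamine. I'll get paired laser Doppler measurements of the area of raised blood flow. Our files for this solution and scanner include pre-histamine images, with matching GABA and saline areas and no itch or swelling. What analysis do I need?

Could my pretreatment be supplying flare itself? Furosemide does in healthy forearms, where 1 mg roughly doubles saline's area without itching or swelling. That finding varies by lab, so with furosemide I'd want our own drug-only images first.

But I'm using 1 mM GABA, which adds no detectable flare over saline in forearm skin, and our files agree. The saline arm already accounts for the injection itself. I'll subtract saline from GABA within each volunteer and report the ordinary paired comparison.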